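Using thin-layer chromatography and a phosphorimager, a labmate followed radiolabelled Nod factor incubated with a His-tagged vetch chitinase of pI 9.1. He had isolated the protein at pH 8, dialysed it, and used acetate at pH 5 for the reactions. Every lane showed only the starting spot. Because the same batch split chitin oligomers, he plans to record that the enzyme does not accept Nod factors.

Remake the enzyme and assay it fresh in pH 7 phosphate, after extracting at pH 7.5 and immediately giving the eluate an equal volume of glycerol and enough acetate to neutralise it. Dilute the imidazole strongly into the reaction instead of dialysing. Whatever the detector, routine preparation and an acidic assay can conceal Nod factor cleavage even though chitin is still split. This is established for just one enzyme, with the responsible step unidentified, so he should make all the changes and look for new spots against an empty-vector lane.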